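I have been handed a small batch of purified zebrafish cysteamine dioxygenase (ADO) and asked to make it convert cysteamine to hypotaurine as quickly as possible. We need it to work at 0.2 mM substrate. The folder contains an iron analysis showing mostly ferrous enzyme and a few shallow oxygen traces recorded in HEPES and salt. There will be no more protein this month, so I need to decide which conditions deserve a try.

My first thought is to keep the buffer and spend more enzyme, but plain buffer may be wasting most of the available activity. Concentrated glycerol activates mouse ADO despite the viscosity. At 55%, it gives roughly seven times the rate well below KM and two to three times at saturation. It seems to help cysteamine bind the ferrous iron through both amine and thiolate. The evidence is thin and limited to mouse, so I must test whether the fish protein responds.

I will compare 0, 40 and 55% by volume, since a few percent would tell me little. Each 1 mL reaction gets 0, 500 or 688 µL of 80% glycerol, reduced to allow for any in the enzyme stock. I will add 40 µL of 0.5 M HEPES at pH 8, 50 µL of 1 M NaCl, and water, leaving space for enzyme and substrate.

I am tempted to protect the protein with BSA, but that inhibits mouse ADO, as do sucrose and PEG-200. They stay out, and any reductant or chelator needs its own test.

After mixing thoroughly, I will equilibrate with air at 25 °C, add equal amounts of ferrous enzyme, and start with fresh cysteamine at 0.2 mM. Glycerol slows oxygen transfer, so the tubes need gentle aeration throughout. Each condition gets an enzyme-free partner.

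For scheduling, the substrate half-life well below KM is 0.693/((kcat/KM)[E]). If this protein behaves like mouse ADO, 1 µM would give about twenty minutes in 55% glycerol and two and a half hours without it. I will sample early enough to catch initial rates.

Oxygen can be consumed without making product, so hypotaurine will decide the winner. I will dilute the mass spectrometry samples and calibrate at each glycerol level, because ionization changes. Then I will keep the best condition and match its glycerol content in every later comparison.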